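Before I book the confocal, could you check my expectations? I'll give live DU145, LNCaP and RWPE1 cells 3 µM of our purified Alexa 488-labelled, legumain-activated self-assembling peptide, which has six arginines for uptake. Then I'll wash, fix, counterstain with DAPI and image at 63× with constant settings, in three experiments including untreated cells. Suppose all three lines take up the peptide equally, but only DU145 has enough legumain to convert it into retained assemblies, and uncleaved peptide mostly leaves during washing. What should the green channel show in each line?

The obvious expectation is green DU145 cells and two dim lines, since with equal uptake the image reports what stays behind after washing.

What could undo that? Alexa 488 fluoresces whether or not the peptide is cleaved, and arginine-rich peptides can cling to membranes or linger in endosomes, where fixation would trap them. But you wash before fixing, and on your assumption most uncleaved peptide has left by then, so the remainder adds only a modest background in all three lines. Packing dyes into assemblies could also cause some self-quenching. It would have to be nearly complete to erase the contrast with cells that have lost most of their dye, and I'd expect it only to make brightness understate the amount retained.

So the expectation holds. DU145 should show clear green fluorescence, probably as cytoplasmic puncta or patches around the DAPI-stained nuclei, since legumain is mainly endolysosomal. LNCaP and RWPE1 should show only faint green, at or slightly above the autofluorescence of their untreated controls.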